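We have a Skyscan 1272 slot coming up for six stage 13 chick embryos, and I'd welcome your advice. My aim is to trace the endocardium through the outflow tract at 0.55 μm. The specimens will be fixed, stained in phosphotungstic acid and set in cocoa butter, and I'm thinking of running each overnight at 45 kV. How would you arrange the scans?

Use 4 mm straws wrapped in three layers of aluminised Mylar, about 120 μm overall. Left bare, they can yield a dimmer, blurrier endocardium and more membrane collapse, and realignment cannot undo deformation.

Set the exposure after wrapping, leave out the internal filter and keep reference-scan drift correction. Lumens will still collapse and tissue will shrink, so capture shape by confocal before CT preparation.

Scan two spares both ways, in opposite orders with matching settings. Wrap all six unless bare scans give equal sharpness and signal both times.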